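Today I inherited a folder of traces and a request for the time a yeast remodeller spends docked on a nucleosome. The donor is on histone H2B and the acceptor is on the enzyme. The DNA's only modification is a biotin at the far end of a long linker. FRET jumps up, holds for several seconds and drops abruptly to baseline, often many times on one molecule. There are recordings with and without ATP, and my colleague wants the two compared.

Do these repeated drops need special handling? They would if a dye on the entry DNA were being dragged into the core, where it might block sliding and cause slips. That effect has thin support and is not seen consistently across labs, so with such a substrate I would check for myself by running labelled and unlabelled nucleosomes on a sliding gel.

Here both dyes are on proteins, so the DNA carries no fluorophore into the core. Nor am I at risk of mistaking binding for translocation, since binding is what this pair was placed to measure. I can get on with normal dwell-time analysis.

I'll keep single-donor molecules, mark the start and end of each high-FRET interval, and plot the fraction of intervals lasting longer than time t. If one exponential fits, I'll use S(t) = exp(−kt). After excluding blinks, I'll subtract the bleaching rate, measured under the same illumination, from k. The reciprocal of the remainder is the mean docked time. My colleague will get that value for each nucleotide condition, with confidence intervals from resampling molecules.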